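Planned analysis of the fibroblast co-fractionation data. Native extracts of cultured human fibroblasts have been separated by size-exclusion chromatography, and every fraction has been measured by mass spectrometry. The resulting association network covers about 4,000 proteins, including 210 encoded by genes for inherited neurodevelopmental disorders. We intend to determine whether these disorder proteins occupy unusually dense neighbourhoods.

Co-fractionation links arise when proteins elute together, so subunits of stable assemblies form dense groups while solitary enzymes gain few genuine links. No baits are chosen, yet function still shapes position. A disorder list rich in chromatin complexes could therefore appear highly clustered against random or equal-degree proteins.

We will construct reference sets that reproduce the list's functions. Detected, annotated proteins will be described by several dozen broad Gene Ontology processes, with ancestors included and electronic and interaction-inferred evidence removed. Proteins linked to these or related disorders will be barred from the reference pool.

Multiple annotations per protein rule out separate quotas. Each equally sized random set will instead receive up to 100,000 proposed swaps, adopted only if they reduce Σₜ(Dₜ − Sₜ)², the squared gaps between disorder and reference counts summed over terms. We will run 1,000 independent searches and inspect convergence, overlap and mean terms per protein.

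Clustering quartiles will be tested by the proportion of reference sets at least as extreme. Because the effect of matching on this platform is uncertain, we will also report unmatched comparisons.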